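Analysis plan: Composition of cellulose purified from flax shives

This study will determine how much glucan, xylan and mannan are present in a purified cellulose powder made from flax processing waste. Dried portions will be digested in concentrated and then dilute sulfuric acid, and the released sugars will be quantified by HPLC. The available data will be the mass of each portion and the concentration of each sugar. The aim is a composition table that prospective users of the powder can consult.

Primary outcome. Each polymer will be expressed per weighed dry mass before any normalisation. A one-hour swell leaves some purified cellulose undissolved, which lowers measured glucan, and a table forced to total 100% would conceal the loss. This is known from a single batch of hardwood microcrystalline cellulose, Emcocel HD90, so the flax powder will be checked directly.

Initial digestion. Triplicate portions of about 5 mg will be run beside Avicel PH-101, which hydrolyses almost completely. Each will be fully wetted with 50 µL of 72% sulfuric acid and held at room temperature for one hour with occasional mixing. After careful addition of 1.45 mL of water, tubes will be autoclaved for one hour at 121 °C and centrifuged. Pellets will be recorded and supernatants analysed.

Calculation. Recovery (%) will equal 100 × (0.90 × hexose mass + 0.88 × pentose mass) ÷ dry mass. Because replicates can vary by several per cent, a small deficit alone will not count as failure. Lignin, extractives, moisture and sugar degradation will be excluded before a deficit is assigned to undissolved cellulose.

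Contingency. If the powder resists, fresh material will be ball-milled and swollen for four hours at room temperature, with later steps unchanged. The changes will be applied together because their individual effects are unknown. They release considerably more glucose from Emcocel without closing its mass balance. Whether four hours preserves the sugars of hemicellulose-rich material is not established, so xylose and mannose will be compared between treatments. A decline will be read as degradation, and a gain in glucose as evidence that the initial digestion was insufficient.

Decision rule. The one-hour results will stand if there is no pellet and recovery agrees with Avicel within replicate scatter. Failing that, the milled, four-hour results will be used provided glucose increases without loss of other sugars. The table will state any unrecovered mass.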